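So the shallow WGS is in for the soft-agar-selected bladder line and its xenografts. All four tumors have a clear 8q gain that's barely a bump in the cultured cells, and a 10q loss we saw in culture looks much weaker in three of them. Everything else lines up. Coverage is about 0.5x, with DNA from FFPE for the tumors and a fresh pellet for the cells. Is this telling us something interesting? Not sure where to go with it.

Probably, yes. My best bet is that the line is a mixture of subclones, and growth in the mouse favored one with 8q gain over one with 10q loss. Seeing the same gain in four tumors, with a hint of it in culture, points to a pre-existing minority. Unless the line was cloned, those could be parental-like cells that came through the soft agar selection, even if the line still forms colonies well. MYC is the obvious candidate on 8q, although a broad gain can't identify the driver.

FFPE noise is unlikely to produce this when everything else matches. Mouse reads can distort the profiles, but general dilution should flatten the other changes too.

I'd take it in this order:

1. Tighten the existing analysis. Remove mouse reads with Xenome or XenofilteR, then run QDNAseq or ichorCNA with 500 kb to 1 Mb bins. Compare the 8q and 10q amplitudes with changes shared by every sample to estimate subclone fractions in the culture and each tumor. Matching boundaries within 8q would support a common origin, though a whole-arm gain says little about that.

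2. Check which culture you sequenced. If the pellet was several passages away from the injected cells, drift could explain the difference, so sequence the closest frozen vial. Include the parental line to see what soft agar selected. If it has the 8q gain and lacks the 10q loss, at least three of your tumors probably grew mostly from parental-like cells.

3. Do FISH for MYC and centromere 8 on the cells and tumor sections, scoring about 200 nuclei each. This is the most direct test, and I'd expect a minority with the gain in culture and a majority in tumors. Add a probe within the 10q loss, particularly for the fourth tumor, which may carry both changes in the same cells.

4. If that holds, isolate 20 to 30 single-cell clones and compare two or three with the gain against two or three without, in culture, in soft agar and in mice. An advantage only in mice would be the interesting result.

If all four tumors came from one cell suspension, repeat with an independent culture before building a project on it. If you simply need tumors, documenting the shift is enough, but do the parental comparison before attributing their behavior to the cells that soft agar enriched.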